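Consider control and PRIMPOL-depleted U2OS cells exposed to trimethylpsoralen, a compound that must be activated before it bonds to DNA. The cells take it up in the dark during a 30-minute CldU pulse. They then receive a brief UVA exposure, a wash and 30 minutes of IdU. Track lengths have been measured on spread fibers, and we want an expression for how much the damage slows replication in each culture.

Light does the activating here, so the adducts already exist when IdU arrives. Track length equals average fork speed multiplied by labeling time. Thus CldU length is 30 × v(before), IdU length is 30 × v(after), and their quotient is v(after)/v(before). This captures the damage provided that lesions precede the second pulse. With illudin S, whose effect develops for hours after washout, meeting that condition calls for about three drug-free hours before IdU. Here it is already met. Keep the pulses consecutive, calculate IdU/CldU for each joined track, and compare the cultures.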